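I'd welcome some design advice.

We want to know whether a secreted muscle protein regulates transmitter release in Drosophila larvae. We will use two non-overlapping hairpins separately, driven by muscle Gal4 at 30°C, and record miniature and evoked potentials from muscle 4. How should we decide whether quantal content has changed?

Off-target silencing is the familiar concern, and agreement between your independent hairpins would largely answer it.

Notice, though, that your intervention needs machinery installed in the tissue. Such machinery can alter a readout without performing its intended task. A gene editor's nicking enzyme, for example, can reduce a protein simply by being directed to its gene, with no edit made.

Here Gal4's own effect could be misread as your protein restraining release. At 30°C, the driver can depress quantal size by 35–40% and elevate quantal content by around 50%, through no known mechanism.

Judge each hairpin against co-reared driver heterozygotes expressing a neutral hairpin. Include wild type to gauge the shift, but keep hits that match it, as they may have lost compensation. Warm rearing plus receptor impairment can also undo compensation, so confirm release phenotypes at 25°C, measuring knockdown again.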